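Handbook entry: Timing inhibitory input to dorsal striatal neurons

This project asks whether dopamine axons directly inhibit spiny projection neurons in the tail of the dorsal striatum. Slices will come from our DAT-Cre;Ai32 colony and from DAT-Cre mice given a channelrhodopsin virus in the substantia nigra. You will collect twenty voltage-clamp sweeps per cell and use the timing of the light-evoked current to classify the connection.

Two sources of channelrhodopsin feed this dataset. These currents start later with Ai32 than with virus, probably through lower expression, although altered terminal physiology remains possible.

1. Match conditions so that they add no further differences. Workable settings are 1 ms, wide-field 473 nm flashes at 5 mW/mm², every 30 seconds at 32–34°C, with 10 μM NBQX, 10 μM R-CPP and 2–5 μM CGP55845. Matching leaves the Ai32 delay in place.
2. Measure from flash onset to current onset in each sweep, since an averaged trace hides variability.
3. Calculate each cell's mean latency and jitter (the standard deviation), and examine them separately. Dorsal striatal jitter is low with both routes, so it will not reveal the delay.
4. **Keep Ai32 and viral latencies apart.** A pooled mean shifts with the proportion of each.
5. Record a known monosynaptic connection for each route under identical conditions, because a viral benchmark can make a direct Ai32 response look polysynaptic.
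6. When latency matches that reference and jitter is low, report support for direct transmission, short of proof.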